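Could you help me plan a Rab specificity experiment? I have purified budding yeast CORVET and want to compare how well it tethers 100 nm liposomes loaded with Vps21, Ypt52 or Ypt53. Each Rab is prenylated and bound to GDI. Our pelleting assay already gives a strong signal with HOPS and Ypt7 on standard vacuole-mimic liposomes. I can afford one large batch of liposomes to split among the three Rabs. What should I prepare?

Make that batch with 10 mol% long-chain PI3P, replacing PC. Standard recipes supply five- to tenfold less, which satisfies HOPS but could leave even your Vps21 reference looking negative with CORVET.

The remaining mole percentages are dilinoleoyl PC 37.6, dilinoleoyl PE 18, soy PI 18, ergosterol 8, dilinoleoyl PS 4.4, dilinoleoyl PA 2, diacylglycerol 1 and fluorescent PE 1. Include them all, because extra PI3P will not rescue a bare dilinoleoyl PC/PE membrane.

Support for this recipe is limited and concerns Vps21, so confirm that Vps21 outperforms Rab-free liposomes before ranking the others.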